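Droplets flowing through a tube under ultraviolet light can set into uniform microgels with a mere trace of initiator powder. Much more powder makes their sizes scatter, probably because the surfactant it contains destabilizes dripping.

Zebrafish muscle switches on a blood vessel reporter after one burst of the protein Etv2. Repeated bursts abolish that response, possibly because cells cannot tolerate its continued presence. In each, strengthening the trigger eventually weakens the result.

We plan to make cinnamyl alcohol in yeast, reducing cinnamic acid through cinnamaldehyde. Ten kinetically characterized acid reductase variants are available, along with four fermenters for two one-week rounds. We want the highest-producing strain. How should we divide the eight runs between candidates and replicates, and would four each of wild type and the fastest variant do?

Replicating the most intense setting cannot reveal whether it has overshot.

| System | Drive | Possible harm |
|---|---|---|
| Microgels | Powder loading | Jetting |
| Embryos | Pulse number | Cell death |
| Yeast | Reductase activity | Aldehyde overload |

We might measure an inferior strain very precisely. In diol production, a much slower reductase with ordinary flask titer can win in the fermenter. For this yeast that remains a suspicion, which the first round should test.

Keep variants with normal flask growth and roughly wild-type titer, regardless of leftover acid. Run wild type, the best flask producer, the kinetically slowest survivor and one filling the largest activity gap, measuring alcohol, acid, aldehyde and biomass. Use the second round for duplicates of the winner and wild type.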